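A hasty reader of compartment volumes would call male and female fly brains nearly identical outside the smell centres. In fact, parts of the upper brain are much larger in males, but they cut across the traditional boundaries and get measured together with tissue that hardly differs.

Averaging over time can do similar harm. People trained on a sequence of key presses slow down when it changes, then start adapting within a few repetitions, so a whole-block average probably understates the initial disruption. In both cases, the unit of measurement is wider than the effect.

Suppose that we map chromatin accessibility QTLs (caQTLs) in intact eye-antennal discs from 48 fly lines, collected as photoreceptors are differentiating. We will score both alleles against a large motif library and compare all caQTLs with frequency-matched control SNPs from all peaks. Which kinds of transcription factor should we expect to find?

The wide unit here is the full peak list. A factor confined to young photoreceptors influences a sliver of it, like the enlarged patch of brain or the first few responses. Unrelated caQTLs and functionless motif matches supply the rest. Expect broadly active factors to dominate, and local regulators to seem unimportant, however well the frequencies are matched.

To recover them, test within each cell type's accessible regions. An independent single-cell ATAC atlas of the same stage supplies the boundaries. Because differentiation is continuous, use topic modelling to group regions that open together, dropping batch topics and keeping broadly open regions separate. Draw both caQTLs and non-associated controls from inside each set, compare their rates of motif alteration by Fisher's exact test, and correct across all motif and set pairs.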